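A hasty reader sees a protein fail after its phosphorylation sites become alanines, and concludes that the phosphates were essential. But in a disordered region these substitutions can also loosen a partner's hold on nearby motifs, probably because the partner touches residues beyond each motif's core.

Likewise, ATG2A holds two membranes together and passes lipids between them. Limited evidence indicates that some mutants meant to stop the passage also weaken the hold. Their failure in cells cannot then be assigned to lipid transfer alone.

In both, one alteration reaches two functions, and the intended one is charged with the entire defect.

**Exercise**

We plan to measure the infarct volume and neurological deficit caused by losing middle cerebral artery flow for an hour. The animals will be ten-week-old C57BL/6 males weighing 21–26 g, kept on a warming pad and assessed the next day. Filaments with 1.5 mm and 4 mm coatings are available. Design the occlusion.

**Solution**

The middle cerebral artery is the intended function, and the posterior cerebral artery is the bystander. A long coating can block its origin, much as substitutions stray into a binding site. Closing the common carotid removes shared support, because about half of these mice lack a basilar supply to that artery. Posterior infarcts can roughly double volume and worsen scores, exaggerating both answers.

Leave the common carotid open and introduce a 0.23 mm filament with the 1.5 mm coating through the external carotid stump. Anatomy adds a requirement that neither protein predicts: temporarily tie the pterygopalatine artery to curb collateral flow. Look for a Doppler reduction exceeding 80%. That reading cannot reveal posterior ischemia, and laboratories disagree about the problem, so examine the hippocampus and thalamus in your own sections.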